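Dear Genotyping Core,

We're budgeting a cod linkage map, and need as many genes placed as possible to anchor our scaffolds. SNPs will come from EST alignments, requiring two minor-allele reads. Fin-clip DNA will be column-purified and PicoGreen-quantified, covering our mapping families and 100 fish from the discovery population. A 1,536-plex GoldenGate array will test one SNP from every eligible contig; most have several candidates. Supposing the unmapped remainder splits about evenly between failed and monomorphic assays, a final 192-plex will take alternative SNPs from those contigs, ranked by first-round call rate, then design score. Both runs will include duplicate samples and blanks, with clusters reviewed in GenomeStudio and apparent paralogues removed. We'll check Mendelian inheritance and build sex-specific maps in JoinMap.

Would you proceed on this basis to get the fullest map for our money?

GoldenGate was built around SNPs with known genomic flanks, so I first want to consider what changes when the flanks come from cod transcripts. The assay needs roughly 50 uninterrupted bases, and an EST gives no warning that an intron splits them. It also assumes that the aligned reads represent one locus, whereas an EST contig can merge related genes. Some losses are therefore inevitable, and a rescue panel makes sense.

I doubt that DNA quality will contribute much, given column purification and PicoGreen. Requiring two minor-allele reads removes many random sequencing errors, and cluster review plus Mendelian checks should catch most misleading genotypes. The 100 discovery fish also make monomorphism informative, because an allele absent from 200 chromosomes is probably rare or unreal.

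What, then, does each kind of loss predict about a second SNP from the same contig? Outright failure often has a local cause, such as a splice junction or a variant under an oligo, so a candidate elsewhere gets a largely fresh chance. A clean monomorphic result instead casts doubt on the alignment. If poor reads or merged paralogues created one false SNP, those same reads probably created its neighbours. Removing odd clusters will not catch this when the oligos recognise just one copy.

That makes the ranking troublesome. Monomorphic assays usually have excellent call rates, while failed assays have poor ones. If roughly 500 to 700 contigs remain unmapped, your even split gives 250 to 350 monomorphic ones, enough to fill all 192 places before any failed contig is retried.

I would proceed with one change: give the rescue places first to contigs whose assays failed, choosing by design score among SNPs clear of the original site and any predicted splice junction. I am confident that call-rate ranking would favour monomorphic contigs, and moderately confident that this would cost you mapped genes, since some failed contigs will be difficult wherever the assay sits.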